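A chemist removing a protecting group with hydrochloric acid naturally assumes that the rest of the molecule will survive. Yet a very electron-rich ring can lose its bromine or exchange it for chlorine, probably because acid reverses the bromination. The chlorinated impurity can pass unnoticed in proton NMR.

Biologists mapping DNA by chemical cleavage meet something similar. Reactions meant for guanine and adenine also cut at the thymine substitute aminoallyl-dU, for unknown reasons, and the extra bands shift the numbering. In both cases, a treatment reaches an additional target, and its product passes for the expected one.

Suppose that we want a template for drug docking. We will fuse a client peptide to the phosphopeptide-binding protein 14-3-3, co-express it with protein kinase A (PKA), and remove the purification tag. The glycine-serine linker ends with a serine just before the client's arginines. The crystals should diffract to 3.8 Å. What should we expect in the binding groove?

This plan trusts a reactive step to make one change, then uses a readout too coarse to verify it. Reagents act on whatever is susceptible, so relatives of the intended product can inherit its identity. The kinase corresponds to the acid or cleavage reagent, the linker serine to the overlooked target, and the blurred map to the NMR spectrum. We could end up docking drugs against linker.

The client motif remains a reasonable first guess. However, PKA can apparently phosphorylate a serine whose arginines follow it, and 14-3-3 can bind that segment backwards, with the phosphate in its usual pocket. How often this happens is unknown. Before docking, trace the density from the folded domain's last conserved tryptophan, checking neighbouring molecules too, and count residues to the phosphate. A path about five residues too short implicates the linker. Refine each feasible candidate in both directions, and make future linkers without serine or threonine.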